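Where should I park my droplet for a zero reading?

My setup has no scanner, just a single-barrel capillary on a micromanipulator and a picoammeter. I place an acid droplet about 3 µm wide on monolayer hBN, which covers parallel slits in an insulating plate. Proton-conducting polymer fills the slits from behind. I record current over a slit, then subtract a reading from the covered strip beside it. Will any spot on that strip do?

No, choose the spot from a height image. Your plate blocks protons, but the monolayer passes them, and wherever it wrinkles there is a gap underneath. If that gap opens into a slit, protons from your droplet may run along it to the polymer, probably in trapped water. You would then subtract real transport as your zero. With point readings, you would never see the telltale line of activity.

Take the finished device, with its polymer already on, to an atomic force microscope. Look for ridges a few nanometres tall and tens of nanometres across, and follow each in both directions. The slit on the far side of the strip counts too.

Then park where the whole droplet fits on flat crystal, clear of ridges and slit edges. Let the current settle and repeat at several such places.

If a strip reading is high, locate it on the image before blaming a crack. Suspect leakage when no ridge links it to a slit.

There are few observations of this effect, and its reach is unknown. Test it by landing on a connected ridge and then on flat crystal nearby.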